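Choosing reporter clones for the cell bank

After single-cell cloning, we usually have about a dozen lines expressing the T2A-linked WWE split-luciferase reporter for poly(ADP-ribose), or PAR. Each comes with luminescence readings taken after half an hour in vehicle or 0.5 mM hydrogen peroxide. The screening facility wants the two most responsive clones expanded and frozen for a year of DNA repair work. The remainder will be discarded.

Discard nothing on the strength of those readings. Half a millimolar is about ten times the dose beyond which this reporter starts losing light, so an excellent clone can score as a nonresponder. Make the selection within the sensor's narrow working range, which is nominally 12.5–50 µM.

1. Keep every candidate growing, and add a control line that matches the construct except for R163A in the N-terminal fragment's WWE domain. Because this mutation abolishes binding, the control exposes changes in light that PAR does not explain.
2. One day before testing, dispense 15,000 cells per well into 96-well plates, with roughly eight wells for each condition. Hold density and medium constant, since either could shift the peroxide response.
3. Give every line vehicle and seven peroxide concentrations, halving from 200 µM to about 3 µM, for 30 minutes. A full series matters because the nominal range rests on one osteosarcoma line and may not fit your clones.
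4. Switch to medium supplemented with 150 µg/mL D-luciferin, wait four minutes, and take one reading. An endpoint is sufficient, and no PARG inhibitor is needed to see the response.
5. Compute induction as a line's mean treated counts divided by its mean vehicle counts. This stops a merely bright clone from being mistaken for a responsive one.
6. Compare each clone with the mutant at every dose. Exclude doses where both lose light, because those values reflect interference.
7. Rank the clones by induction at a shared dose where their curves are still ascending and the mutant is unchanged. Look first at 25 µM, which leaves room below the expected peak. If none responds, try methyl methanesulfonate at a few hundred micromolar, as some backgrounds respond poorly to peroxide.
8. Bank the best two after showing that their signal falls with PARP inhibition and rises with PARG inhibition. Record the dose, density, medium and timing so that the facility can stay within the same window.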